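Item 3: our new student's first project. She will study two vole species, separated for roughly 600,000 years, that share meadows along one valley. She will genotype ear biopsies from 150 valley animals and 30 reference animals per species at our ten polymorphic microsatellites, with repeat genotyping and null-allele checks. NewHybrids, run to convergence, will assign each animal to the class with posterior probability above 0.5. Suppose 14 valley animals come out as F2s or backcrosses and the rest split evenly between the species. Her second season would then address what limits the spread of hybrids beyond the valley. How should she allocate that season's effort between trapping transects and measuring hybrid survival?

Both options assume that the 14 animals are hybrids, so I need to see how well that holds. Repeat genotyping and null-allele checks deal with most scoring errors, and convergence deals with an unstable run. None of these tells me whether ten microsatellites can separate later-generation hybrids from pure animals.

The split is 68 of each species, 14 F2s or backcrosses, and no F1s. Every one of those 14 would need at least one F1 parent. That is possible, since voles are short-lived and a few fertile F1s could leave descendants without being trapped. But F1s are usually the easiest hybrids to recognise, whereas pure animals with unusual genotypes tend to be mistaken for backcrosses. I could get this same pattern with no hybridisation at all.

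Does 600,000 years of separation protect me? It allows plenty of divergence, but microsatellites mutate repeatedly to the same allele sizes, and polymorphic does not mean diagnostic. Thirty references per species will also miss some rare or local alleles. With a cutoff of only 0.5, I can't dismiss a false assignment rate of 9%, which would account for all 14. She could then spend a season mapping classification errors or comparing survival between groups of pure voles.

The existing material can settle this. Simulating pure and hybrid genotypes from the reference frequencies would show how often NewHybrids produces false hybrids, although it would be optimistic if the valley's frequencies differ. Independent markers are therefore the decisive test. At diagnostic SNPs, true F2s and first backcrosses should be heterozygous at about half the loci, and pure animals at almost none.

The risk that these hybrids are artefacts is too substantial for me to allocate the season yet. She should first type the 14, some apparently pure valley animals and the references at enough SNPs to yield several dozen diagnostic loci, and plan fieldwork on hybrid spread only if the mixed ancestry holds up.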